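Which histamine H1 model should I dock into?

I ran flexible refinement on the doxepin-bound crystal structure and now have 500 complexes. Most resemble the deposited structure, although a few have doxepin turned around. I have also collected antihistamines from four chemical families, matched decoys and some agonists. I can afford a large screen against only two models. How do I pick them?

Benchmark models with different interaction patterns, including the turned-around ones, without filtering on ligand RMSD or required contacts. Doxepin is deleted before screening, and the space left by an odd pose may fit other antihistamines well. Conversely, a faithful pose can leave a pocket that screens worse than your crystal.

1. Normalize the docking and protein-quality scores so that they run in the same direction, add them with equal weights, and keep about 25 complexes. First place often does not screen best.

2. Build interaction fingerprints for these and the crystal. Give each pocket residue bits for hydrophobic, aromatic, ionic, and strong and weak hydrogen-bond contacts, separating charge signs and donors from acceptors.

3. Cluster hierarchically using Jaccard distance, 1 − (bits set in both/bits set in either). Try a cutoff of 0.6 and adjust from the dendrogram until a handful of clusters remain.

4. Carry forward the best scorer from every cluster, including singletons and poses missing the salt bridge. Test all members of small clusters if you can.

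5. Reserve some antihistamines. Dock the rest, the decoys and the agonists into each representative and the crystal, retaining the best of three runs.

6. Plot true-positive rate against the square root of false-positive rate, and convert the area A to 100 × (A − 1/3)/(2/3). Zero means random. Do this against decoys and separately against agonists.

7. At 1%, 5% and 10%, divide the fraction of each family recovered by the fraction of the library selected. Expect refinement to favor doxepin's relatives, and check whether one family explains any gain.

Pick two structures covering the chemistry you want, keeping the crystal if it wins, and check them on the reserved compounds. That check matters because support for this approach is retrospective and limited to a few class A GPCRs and one docking program. Unusual poses deserve testing, but they are not necessarily better or physically correct.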